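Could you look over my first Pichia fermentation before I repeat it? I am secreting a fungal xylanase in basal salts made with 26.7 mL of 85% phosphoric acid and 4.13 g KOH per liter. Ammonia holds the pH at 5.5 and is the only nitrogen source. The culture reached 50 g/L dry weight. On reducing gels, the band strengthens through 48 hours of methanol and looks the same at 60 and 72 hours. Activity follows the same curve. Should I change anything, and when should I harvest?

A curve like yours arises when a stable enzyme accumulates in the broth and net production then slows. Before accepting that reading, I checked your starting nitrogen, since most of it enters as ammonia neutralizes the phosphoric acid.

With everything in mM, ammonium is about 1.1 × phosphoric acid − KOH. When basal salts are cut to one fifth, that comes to only 70 mM, and sudden proteolysis can wipe out the product despite ammonia control. Such media should get about 5 g/L ammonium chloride from the outset. Your acid, however, is at full strength, giving 1.1 × 390 − 74, or roughly 350 mM. You have the normal reserve, so I would proceed as follows.

1. Keep the same medium and ammonia control, with no extra ammonium salt.
2. Follow activity and reducing gels on your existing schedule.
3. Multiply concentration by supernatant volume, since feeding can mask continued production.
4. Harvest at about 48 hours if the total amount of intact enzyme levels off there, or later if it is still rising usefully.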